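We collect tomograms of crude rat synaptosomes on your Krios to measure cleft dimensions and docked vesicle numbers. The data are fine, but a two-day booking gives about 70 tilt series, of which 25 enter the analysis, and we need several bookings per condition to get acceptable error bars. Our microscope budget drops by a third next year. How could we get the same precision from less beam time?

I'd first stop collecting the tilt series you later discard. You keep 36% now, and raising that to 54% would give the same 25 usable series from two thirds of the collection.

Sort the last few bookings' rejects by cause. If most lack a clear cleft or attached postsynaptic membrane, take a very low-dose preview of each target and require apposed membranes seen edge on, with a visible PSD. If thick ice or clumping dominates, dilute the sample, adjust blotting and screen grids on a cheaper microscope. If it's myelin and free mitochondria, add a Percoll or Ficoll gradient, but only between studies, since it changes the population sampled.

Next, look at speed, because 70 series in two days is about 40 minutes each including setup. Beam-shift collection with PACEtomo or multishot in Tomography 5 can often double throughput where targets cluster. For membrane measurements, 3 to 4 Å pixels and dose-symmetric 3 degree steps to ±54 or 60 degrees are ample. Check on a few series that docking calls hold up under any new settings. Bringing mapped grids also saves Krios time spent searching.

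Then use your existing data to estimate variance between preparations and between synapses, with preparation as a random effect. If preparations differ appreciably, 10 to 15 synapses from each of more rats will beat 25 from each of a few. Load several preparations and both conditions in every booking, which also keeps session effects out of the comparison.

In the same data, score each postsynaptic side as a sealed compartment, an open patch or uncertain. Excitatory clefts can be wider at open patches, so a varying mixture can inflate your error bars or mimic a treatment effect. This may depend on the protocol, so check within preparations. If the classes differ, add class to the model and report each separately, favouring sealed terminals for native widths.

Docked vesicle counts are probably your noisier readout, so account for the active zone area actually visible. For cleft width, average over the segmented cleft instead of a few line measurements. Both may tighten the data you already have.

If that still falls short, move the docking counts to high-pressure frozen, freeze-substituted sections on a cheaper microscope for all conditions, and keep the Krios for clefts.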